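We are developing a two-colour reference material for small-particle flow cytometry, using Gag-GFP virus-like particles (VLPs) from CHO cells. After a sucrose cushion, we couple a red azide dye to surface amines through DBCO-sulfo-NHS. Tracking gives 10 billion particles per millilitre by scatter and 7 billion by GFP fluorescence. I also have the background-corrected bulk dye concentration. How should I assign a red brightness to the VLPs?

Three particles in ten lack GFP and are probably extracellular vesicles. Sharing a producer cell does not guarantee equal reactivity, so they could hold almost all your dye. That can happen with HEK293 material, but CHO needs its own test.

Measure dyes per vesicle, E, from mock-transfected CHO cultures, keeping growth history, vesicle concentration and labelling conditions the same. Taking these as representative, estimate dyes per VLP as (M − 0.3E)/0.7, where M is the overall average. Assign a brightness only if this exceeds its uncertainty and imaging places red signal on green particles.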